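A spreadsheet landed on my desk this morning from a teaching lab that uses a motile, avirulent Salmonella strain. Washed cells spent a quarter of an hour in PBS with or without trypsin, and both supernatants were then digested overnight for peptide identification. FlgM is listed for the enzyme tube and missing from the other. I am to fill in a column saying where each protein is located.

I am tempted to write "surface", reasoning that secreted FlgM would appear in both tubes. But trypsin can change what washed cells release or what we recover, so a soluble exported protein can be missing from even a fully digested control. I will first classify each hit as anchored, secreted or cytoplasmic, then check whether FlgM tracks ribosomal proteins and elongation factor Tu, which signal lysis. Its entry will read "secreted, protease-dependent recovery". The evidence is limited and the cause unknown, though immunoblotting pellets and supernatants could help me follow release.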